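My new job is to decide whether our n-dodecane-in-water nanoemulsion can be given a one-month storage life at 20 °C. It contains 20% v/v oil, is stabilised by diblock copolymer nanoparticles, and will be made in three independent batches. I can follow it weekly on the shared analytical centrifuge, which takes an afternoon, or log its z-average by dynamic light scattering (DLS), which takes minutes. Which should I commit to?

I'm being asked to claim that nothing much changes, and the quick route would base that on one number obtained from all sizes at once. Such a number can be beautifully repeatable and still insensitive to a change in the shape of a distribution. Its steadiness only counts if deterioration would have moved it.

Would it here? Dodecane is soluble enough in water to pass from small droplets into large ones. Yet in this kind of emulsion the z-average can sit almost still for four weeks while the droplets grow and DLS polydispersity about doubles. I can't derive that, since the cause isn't known, and there's no correction factor to apply. My error would be on the generous side: I'd approve a month that the material might not deserve.

So I'll spend the afternoons. An unchanged z-average can't certify storage stability, and I need the droplets separated by size to see the whole distribution. I'll run each batch fresh and then weekly, at 1% v/v in 2 mm cells, from 500 up to 4000 rpm. From overlaid volume-weighted cumulative curves I'll take the mean and standard deviation, and note any coarse tail or second population. Width may give the clearest warning, so I'll approve the month only if it, as well as the mean, stays within replicate scatter and no new population appears.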